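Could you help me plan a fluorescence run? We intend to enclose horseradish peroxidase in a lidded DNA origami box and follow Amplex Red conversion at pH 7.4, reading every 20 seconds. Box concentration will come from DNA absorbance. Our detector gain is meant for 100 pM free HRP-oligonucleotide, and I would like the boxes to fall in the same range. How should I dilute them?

Let a pilot decide. At 100 pM your boxes could barely register or overwhelm the detector, because HRP-loaded origami can fall well below or well above free enzyme in activity, and findings vary between laboratories.

Put boxes at 10 pM to 4 nM beside 100 pM conjugate on one plate, all in your pH 7.4 Amplex Red mixture. Take background-corrected starting rates from the wells where rate is proportional to dose. Divide each by its concentration, then divide the box value by the conjugate value to get r. Dilute your boxes to 100 pM/r.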